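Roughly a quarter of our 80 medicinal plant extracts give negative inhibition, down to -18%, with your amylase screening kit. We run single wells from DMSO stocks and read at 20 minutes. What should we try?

The likeliest explanation is that these are inactive extracts, pushed below zero by single-well scatter and their own colour or cloudiness. Real activation is much less likely. Before repeating all 80, run one plate with about eight of the most negative extracts and a few hits in triplicate. Include an enzyme-free blank for each and at least eight DMSO controls spread across the plate.

Look at the controls first. If their CV approaches 10%, scatter alone can explain most of your negatives. Use a master mix and a multichannel pipette, and aim for 5% or less. A trend across the plate points to timing or temperature, so prewarm the reagents and start the wells together. A two-minute head start adds about 10% to a 20-minute reading.

If the extract blanks read above the reagent blank, colour or precipitate is adding signal. Subtract each extract's own blank or, if your protocol has no stop or development step, read every minute and compare linear slopes. Dilute cloudy extracts, or centrifuge them after dilution into buffer, since turbidity subtracts poorly.

Check also that your original controls contained the same DMSO concentration as the samples, ideally 1% or less, because a mismatch shifts every result. Include acarbose to confirm that the assay detects inhibition.

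If an extract still gives a faster rate, test a dilution series with and without enzyme. Signal that rises without enzyme and disappears after boiling the extract suggests plant enzyme activity. An increase that needs our enzyme may mean the extract is protecting it from sticking to the plastic, so try 0.01% Triton X-100 in all wells.

For the screen itself, keep negative values as measured and treat anything within three control standard deviations of zero as inactive. If background proves significant, repeat all 80 in duplicate with blanks, because the same colour could be hiding real inhibitors.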